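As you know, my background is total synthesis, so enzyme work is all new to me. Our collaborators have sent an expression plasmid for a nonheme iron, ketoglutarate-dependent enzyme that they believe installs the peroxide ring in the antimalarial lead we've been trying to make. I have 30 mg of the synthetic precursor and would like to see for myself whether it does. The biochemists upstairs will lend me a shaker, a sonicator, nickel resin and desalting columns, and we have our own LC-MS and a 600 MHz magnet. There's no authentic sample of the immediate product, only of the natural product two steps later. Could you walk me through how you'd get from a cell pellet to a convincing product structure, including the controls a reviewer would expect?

I'd establish activity by LC-MS, then scale up for NMR, which needs no authentic standard.

Assuming a His tag, sonicate the pellet on ice in 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol, without chelators. Centrifuge (20,000 g, 30 minutes), load the supernatant onto nickel resin, wash with 25 mM imidazole and elute with 250 mM. Desalt, check by SDS-PAGE, quantify at 280 nm and flash-freeze aliquots.

Run 100 µL reactions in HEPES with 10 µM enzyme, 200 µM precursor (2% DMSO) and 1 mM each of ketoglutarate and ascorbate. Start without added iron, since the enzyme may retain enough and free Fe(II) can rearrange an endoperoxide to an isomer you could mistake for the product. In parallel, add 100 µM fresh ferrous ammonium sulfate, and suspect any peak that replaces another of equal mass. Shake in air at 25 °C, quench samples at 5, 20 and 60 minutes with two volumes of cold acetonitrile, spin and inject promptly. Look for +31.990, or +29.974 with net dehydrogenation.

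Reviewers will expect triplicates, boiled enzyme, omission of each component, 1 mM EDTA and ideally an iron-binding mutant. If it needs added iron, titrate to about one equivalent per enzyme. If nothing happens, try fresh protein before questioning the substrate.

Convert 5 to 10 mg in shallow flasks under conditions that preserve the product, extract with ethyl acetate and purify cold. Collect HRMS, proton, carbon, COSY, HSQC, HMBC and NOESY data. Exclude a diol or hydroperoxide through oxygen-18 gas labeling and hydrogenolysis, since endoperoxides gain two hydrogens. Conversion to the natural product would clinch it, stereochemistry included.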